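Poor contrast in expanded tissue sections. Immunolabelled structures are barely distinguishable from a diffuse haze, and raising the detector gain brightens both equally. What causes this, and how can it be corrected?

The likeliest cause is weak specific signal. Fourfold expansion dilutes fluorophores about 64-fold, and polymerisation and digestion destroy or release more, so modest background becomes dominant. Gain amplifies both equally. Stain for longer, anchor with fresh acryloyl-X (0.1 mg/ml overnight), and use Alexa Fluor 488, CF568 or ATTO 647N, avoiding Cy5 and Alexa Fluor 647. Collect more photons through longer exposure or averaging.

Out-of-focus light and spherical aberration come next. Use a confocal with a water-immersion objective and a pinhole near one Airy unit, with the tissue side against the coverslip.

Nonspecific binding or autofluorescence can also produce haze. Titrate the antibodies, block in 5% normal serum, extend the washes, and quench with sodium borohydride if glutaraldehyde was used.

To distinguish these, image a section before and after expansion, alongside no-primary and unstained controls. Good contrast that disappears on expansion suggests label loss, while haze that worsens with depth suggests optics. Comparable haze in the no-primary control implicates the secondary, unless the unstained section also shows it, indicating autofluorescence. Haze only with primary, already present before expansion, calls for less primary.

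If signal remains weak, try washing out the proteinase K and repeating both antibody incubations before expanding, since some epitopes or antibody fragments can survive digestion. This can brighten insect brain sections but may not suit your tissue or antibody, so check against once-stained and no-primary gels. Otherwise, switch to heat and SDS denaturation and label afterwards. Existing gels may be rescued by shrinking them in PBS, trading resolution for brightness.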